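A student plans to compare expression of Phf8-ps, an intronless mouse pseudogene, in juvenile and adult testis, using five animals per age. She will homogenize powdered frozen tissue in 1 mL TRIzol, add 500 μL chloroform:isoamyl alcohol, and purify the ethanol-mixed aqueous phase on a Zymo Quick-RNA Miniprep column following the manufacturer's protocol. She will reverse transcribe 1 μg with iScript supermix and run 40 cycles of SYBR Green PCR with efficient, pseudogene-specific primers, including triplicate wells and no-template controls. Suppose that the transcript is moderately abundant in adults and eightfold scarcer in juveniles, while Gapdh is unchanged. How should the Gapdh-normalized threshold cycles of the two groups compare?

Following the transcript from the tissue, TRIzol should release and protect it, and it will partition into the aqueous phase. The chloroform volume is generous, but that should not cost her the RNA. With ethanol added, it binds the column along with Gapdh mRNA, and iScript's mixture of oligo(dT) and random primers will copy it whether or not it is polyadenylated. Losses at these steps should be similar at both ages.

The unwanted passenger to consider is genomic DNA, which would give the same amplicon from an intronless gene and would not show in no-template controls. It would raise the juvenile signal proportionally more and compress the difference. However, acidic phenol leaves most DNA in the interphase and organic phase, and the Quick-RNA protocol includes an on-column DNase I digestion, which she should keep. To reduce eightfold to about fourfold, DNA would have to contribute more template than the juvenile cDNA itself. Even 1 ng of surviving DNA per microgram of RNA is only roughly 300 to 400 genome copies, whereas a moderately abundant transcript, even reduced eightfold, should supply roughly tens of thousands or more. A no-reverse-transcriptase control at least five cycles later than the juvenile samples would confirm that the contribution is negligible.

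With efficient primers and unchanged Gapdh, eightfold corresponds to three doublings. The juvenile ΔCt (Phf8-ps minus Gapdh) should therefore be about three cycles higher than the adult value, giving a juvenile expression level of about 0.125 relative to adults.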